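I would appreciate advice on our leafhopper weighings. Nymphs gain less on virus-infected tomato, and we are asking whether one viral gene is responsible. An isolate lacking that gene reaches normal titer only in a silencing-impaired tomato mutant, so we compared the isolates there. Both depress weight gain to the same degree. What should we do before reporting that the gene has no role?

Find out which treatment slows growth by the same mechanism as intact virus in normal tomato. The host mutation can change that mechanism while leaving weights alike. In both genotypes, with both isolates and mocks, record feeding electrically and measure growth after moving nymphs to healthy plants. Relative to matching mocks, reduced ingestion with recovery indicates deterrence, and undiminished ingestion without recovery suggests toxicity. Other patterns are inconclusive. If the deletion isolate matches normal infection, the gene is unnecessary as a trigger, but it may still support accumulation or have effects seen only in the mutant.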